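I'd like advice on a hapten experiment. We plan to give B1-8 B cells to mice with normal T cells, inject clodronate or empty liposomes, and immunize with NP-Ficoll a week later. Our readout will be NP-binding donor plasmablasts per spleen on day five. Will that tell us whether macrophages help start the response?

A lower count alone won't show failed priming. In CD4-depleted mice immunized with sporozoites, clodronate given eight days earlier leaves a much smaller splenic B cell pool, with only plasmablasts among donor subsets dropping further. Labs differ on this, and it may not carry over to NP-Ficoll, so start by bead-counting and reporting total B cells in both groups. If they match, compare absolute counts. If clodronate lowers them, calculate 100 × donor plasmablasts ÷ total B cells for each mouse, and see whether a deficit remains before interpreting it.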